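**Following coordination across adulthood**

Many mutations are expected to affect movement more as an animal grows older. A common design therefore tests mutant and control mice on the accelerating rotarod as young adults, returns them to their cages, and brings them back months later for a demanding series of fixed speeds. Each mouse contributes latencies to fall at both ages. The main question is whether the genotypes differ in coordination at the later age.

Reserve untested littermates of both genotypes at the outset, and make the late assessment their first motor test. Returning animals bring learned skill with them, and a handful of early sessions may let mutants conceal a substantial impairment across all speeds. Changing protocol or waiting months cannot be relied on to erase that skill, although its duration is uncertain. Equal practice can also help one genotype more than the other.

Assign littermates randomly to early testing or the reserve, and log all trials and ages. Test everyone at the same later age, examine each trial and sex, and then estimate this interaction from mean latencies, with its confidence interval:

Masking = (naive control − naive mutant) − (experienced control − experienced mutant).

A clearly positive value indicates that practice narrowed the gap. This check matters because existing evidence is sparse and not randomised.

If no reserve exists, introduce a difficult new challenge, such as a rapidly reversing rod, and rerun the familiar test at that age. Otherwise, state alongside any null result that the mice were experienced and may have compensated.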